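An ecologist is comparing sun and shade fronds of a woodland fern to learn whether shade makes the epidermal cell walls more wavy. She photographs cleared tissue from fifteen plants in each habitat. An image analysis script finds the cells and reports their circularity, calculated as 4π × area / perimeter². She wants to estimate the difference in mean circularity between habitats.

Let f(c) be the true distribution of circularity and p(c) the probability of successful segmentation. The recorded distribution is proportional to p(c)f(c), so its mean equals the true mean plus Cov(c, p)/E[p]. If wavy cells fail more often, this term is positive and can mask increased waviness. Sample size appears nowhere in it.

Whether this happens in ferns needs checking. Blind to habitat, hand-outline all complete, focused cells touching each photograph's diagonal, then compare those the script captured with those it lost. If capture depends on shape, estimate the habitat difference from the hand outlines, using plants as replicates.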